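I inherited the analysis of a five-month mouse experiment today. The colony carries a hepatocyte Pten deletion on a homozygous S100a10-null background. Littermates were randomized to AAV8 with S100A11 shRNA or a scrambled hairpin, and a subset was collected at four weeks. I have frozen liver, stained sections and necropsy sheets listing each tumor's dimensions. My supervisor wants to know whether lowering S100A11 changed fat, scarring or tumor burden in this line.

My first question is whether two arms are enough. Months of S100A11 silencing can drag down liver S100A10 protein while its transcript looks normal. Where that happens, fibrosis can look better than S100A11 loss alone would make it, and a fall in tumor number can be hidden. I would then want an S100A10-only arm.

These mice have no S100A10 to lose, however. It is absent from both arms from the start, so its depletion cannot explain a difference between them. The standard analysis will do.

1. I will match every sample to its genotype and treatment record, then have the slides coded.
2. I will measure S100A11 by RT-qPCR and western blot. Each value gets normalized to reference genes or total protein, then divided by the scrambled group's mean.
3. I will do that for both collections, since strong early silencing can fade to about half within a few months.
4. I will quantify lipid droplet coverage and collagen area with fixed thresholds, averaging to one value per mouse. Fat may respond slowly, so the final collection matters most.
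5. I will tabulate tumor counts and volumes as separate outcomes, because smaller tumors need not mean fewer tumors.
6. I will compare the arms at each time and give effect sizes with confidence intervals.

I can report the differences as effects of S100A11 knockdown on this background, noting that we used one hairpin. I will keep the claim to this line. The link between the proteins rests on little evidence, and findings on S100A10 and steatosis conflict between labs. Anyone extending our work to mice that express S100A10 should check that protein in their own treated livers.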